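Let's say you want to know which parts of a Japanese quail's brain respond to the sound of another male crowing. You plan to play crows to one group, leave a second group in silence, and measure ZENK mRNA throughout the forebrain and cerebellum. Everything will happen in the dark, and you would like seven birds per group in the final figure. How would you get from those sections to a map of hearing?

You will be tempted to subtract silence from playback. But whenever a stimulus changes movement and movement drives your marker, that subtraction cannot isolate sensation. Songbirds can hop to playback in pitch darkness, and hopping induces ZENK beside their song nuclei, in somatosensory areas and in the cerebellum. Movement also induces it in parrots, hummingbirds and doves, and probably in birds generally. For quail, then, it is a risk, and you have to find out whether crowing gets them moving.

Start with an infrared camera and about eight birds. Give each matched 30-minute periods of silence and crowing, and have someone count movements without knowing which is which. If the birds move equally in both, match or adjust for movement. If crowing changes it, divide the number you need by the fraction that stay still. Should that be a third, seven listeners will take about twenty-one birds.

Now run the real thing, during their normal waking hours. Let them settle in darkness for 2–3 hours, then give 30 minutes of crows or silence without turning on the lights. Film both groups, and score the films before you see any brain. Nobody has established how still is still enough, so pick a rule and use it for everyone.

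Here is the step that matters most. Compare the awake, still listeners with the still controls, and put the movers in a separate analysis. You pay in animals, and you may be selecting less responsive birds. If everyone proves equally awake, silent and still, you keep them all.

Why not just erase the movement areas from the picture? In songbirds, some respond to sound as well, so you could be erasing part of your answer.

Where only the movers show an increase, add quail that move without playback before you name a function. Where still listeners exceed still controls, mark the region as hearing-responsive.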